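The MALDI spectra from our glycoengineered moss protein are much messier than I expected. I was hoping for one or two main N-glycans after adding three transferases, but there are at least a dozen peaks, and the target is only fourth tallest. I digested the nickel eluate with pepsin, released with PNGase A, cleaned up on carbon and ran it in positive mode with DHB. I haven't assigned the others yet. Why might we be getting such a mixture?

Most likely you are seeing incomplete processing, and a dozen peaks is quite normal after adding three transferases. Three steps at 70% efficiency give only 34% finished product, even before you allow for two antennae.

Assign the peaks before changing anything, using GlycoWorkbench or GlycoMod. Look for spacings of 132 (pentose), 146 (fucose), 162 (hexose) and 203 (HexNAc). If your moss retains core xylose and fucose, the native sodiated glycans at m/z 1211.4, 1414.5 and 1617.6 are handy landmarks. The pattern should separate these causes, likeliest first.

1. The pathway is stalling. Peaks will match the target minus one or more residues, and the largest intermediate points to the limiting step. Check that enzyme's expression, Golgi targeting and donor supply, and screen more lines.
2. Moss enzymes are competing or trimming. Truncated glycans suggest hexosaminidases, while an extra 308 can indicate Lewis a. Try an earlier harvest, with knockout of the responsible enzyme as the lasting fix.
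3. Host glycoproteins are contributing. Nickel eluates are rarely pure, and your method releases glycans from everything present. Run a Coomassie gel and a mock purification from moss lacking your protein, then add a 20 to 40 mM imidazole wash and size exclusion.
4. Some protein hasn't passed through the Golgi. This gives an oligomannose series from 1257.4 to 1905.6, especially from tissue extracts. Purify from the medium if the protein is secreted.
5. Some peaks come from the preparation. Potassium adducts sit 16 above sodium peaks, and a hexose ladder without HexNAc suggests polysaccharide contamination. Spot with 1 mM sodium acetate and include a sample without PNGase A.

If assignments remain ambiguous, permethylate an aliquot and fragment the four tallest peaks. Include the supposed target, since a native isomer could share its mass. Your fallback is glycopeptide LC-MS/MS, which shows which glycans are actually on your protein and is worth doing before you build new lines.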